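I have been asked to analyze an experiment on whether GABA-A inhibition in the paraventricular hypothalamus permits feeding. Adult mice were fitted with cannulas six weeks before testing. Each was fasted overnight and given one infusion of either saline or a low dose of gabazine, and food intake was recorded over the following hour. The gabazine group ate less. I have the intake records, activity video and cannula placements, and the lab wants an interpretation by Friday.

Before reading this as disinhibition, I should ask whether the neurons were still there when feeding was measured. That becomes a real concern when inhibition is removed from adult neurons for weeks. After deletion of the GABA-A γ2 subunit, for example, cells can look merely overactive at four weeks and be dying by eight to twelve, so a late phenotype may reflect a lesion.

These mice received a single dose of a reversible antagonist and were measured within the hour. During the six weeks after surgery, their inhibition was intact. There was no prolonged disinhibition in which slow degeneration could develop, so I do not need a survival time course or a gene replacement line.

I will do the usual analysis. I will exclude misplaced cannulas without looking at intake, check the video for abnormal behavior that could interrupt eating, and compare the groups with the mouse as the unit. If the difference holds, I will report that acutely blocking GABA-A receptors in this region reduces feeding after a fast.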